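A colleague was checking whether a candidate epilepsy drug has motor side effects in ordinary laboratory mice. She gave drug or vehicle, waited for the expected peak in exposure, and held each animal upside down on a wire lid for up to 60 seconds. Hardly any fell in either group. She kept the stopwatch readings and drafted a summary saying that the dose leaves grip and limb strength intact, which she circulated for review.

The summary claims more than the readings support. A drugged mouse could complete this test by clinging in place, with its hind feet serving as hooks and its tail as a tether. The stopwatch would not distinguish it from a control exploring the whole lid, and adding animals would not help. The draft should say that times were similar, but that compensation or the time limit may have masked weakness, leaving strength undetermined.

I recommend a filmed repeat that scores movement, foot hooking and tail use, followed by a task with fewer holds. Suspend each mouse from a 3 mm metal rod running about 90 cm between posts, roughly 60 cm above padding. Over three attempts of at most 60 seconds, record when it falls, whether it raises its hind feet and whether it travels. Reaching a post is a success. Compare each attempt separately, censoring successes if they are frequent.

Because this method comes from one genetic model, check that most vehicle mice learn it and that the video bears out the times. A deficit would show motor impairment without isolating muscle force.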